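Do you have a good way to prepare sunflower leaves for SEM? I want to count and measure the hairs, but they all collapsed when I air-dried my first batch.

Fix the leaves and critical point dry them, which avoids the surface tension that flattens hairs in air. Cut fresh 5 mm squares, handling only the edges, and fix overnight at 4 °C in 2.5% glutaraldehyde in 0.1 M phosphate buffer, pH 7.2. Hairy leaves trap air, so apply a gentle vacuum until they sink.

Rinse three times in buffer, then dehydrate through 30, 50, 70, 90 and three changes of 100% ethanol, for 15 to 20 minutes each. Keep the pieces submerged throughout. Critical point dry, mount some with each surface facing up, and sputter with 10 to 15 nm of gold, tilting and rotating to limit charging.

Without a dryer, use 1:1 ethanol and HMDS, then two changes of pure HMDS, for 15 minutes each, and let it evaporate. Handle both HMDS and fixative in a fume hood. If the glandular hairs still collapse, try cryo-SEM, or image fresh leaf quickly in a variable pressure SEM.

Count from overhead at matching leaf positions, recording veins separately because they tend to be hairier. Measure lengths on a strip mounted edge-on, since upright hairs look shorter from above. Photograph each piece while fresh and again after drying, so you can correct for shrinkage, which inflates hair density.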